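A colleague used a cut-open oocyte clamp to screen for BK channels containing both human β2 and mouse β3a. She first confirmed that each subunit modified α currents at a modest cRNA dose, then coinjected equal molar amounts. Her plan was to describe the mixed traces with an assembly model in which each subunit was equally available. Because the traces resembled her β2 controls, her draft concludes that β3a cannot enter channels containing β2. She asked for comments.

The conclusion does not follow from this injection. In oocytes, human β2 has a competitive advantage over mouse β3a of about fourfold or more, so equal doses look like β2 on any recording setup. Good expression alone does not establish equal availability in a mixture. Faster block by β2 is no explanation either, since mouse β3a inactivates two to three times faster. The experiment should be repeated as follows.

1. Transcribe both β cRNAs in parallel, and keep to those stocks and one batch of oocytes so that a single correction applies.
2. Hold β2:α near 1:1. Inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, alongside single-β controls. This change matters most, as even 1:4 restores only about half the slow tail.
3. Excise inside-out patches and apply timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium.
4. Continue to complete digestion, and express steady current as a fraction f of its final value.
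5. Fit the controls to f = [1 − exp(−t/τ)]^n. Look for n near four and a β2 time constant roughly seven times longer. The test needs distinct rates.
6. Replace the injected fraction with p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the cRNA amounts and s is the β2 advantage. Without this correction, fits may not converge.
7. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit all ratios together to f = [1 − pa − (1 − p)b]^4 for mixing, then to f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation, leaving only s free.
8. Inspect residuals at each ratio to see whether one s suffices. Also plot slow tail amplitude against f, which should curve for mixing and be nearly straight for segregation.

A better mixing fit would support coassembly without proving independence. The cause of the bias is unknown, so she should titrate again if she changes species or expression system.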